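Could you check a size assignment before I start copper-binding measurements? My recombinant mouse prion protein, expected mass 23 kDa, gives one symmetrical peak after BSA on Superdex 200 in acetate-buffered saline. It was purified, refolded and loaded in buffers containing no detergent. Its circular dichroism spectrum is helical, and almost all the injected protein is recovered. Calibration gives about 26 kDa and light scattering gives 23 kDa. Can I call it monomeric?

Yes. Late elution can mislead with detergent-treated prions, which apparently adhere to the column until micelles release them near BSA. Micelles can dominate scattering too, so those samples need sedimentation. Protease-resistant particles from late disease are mostly large, although early or amplified material may be small. Labs' findings differ, so check such preparations individually.

Your soluble protein never met detergent, so there are no micelles to carry it or distort the scattering. Report a monomer with both mass estimates and your standards, pool the peak, and begin the copper measurements.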